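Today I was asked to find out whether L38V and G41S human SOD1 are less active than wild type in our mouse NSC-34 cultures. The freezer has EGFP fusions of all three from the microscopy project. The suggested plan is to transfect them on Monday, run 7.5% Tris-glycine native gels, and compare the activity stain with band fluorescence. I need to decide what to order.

I need tdTomato versions first. Despite its extra mass, SOD1-EGFP lands too close to the cells' own SOD1 on these gels. My fluorescence scan would look clean while mouse enzyme padded the clearing, possibly disguising a defective variant. The green plasmids can stay in use for microscopy and denaturing westerns.

SOD1-tdTomato should resolve, though the evidence is only qualitative. I will also order inactive G85R-tdTomato and confirm that neither it nor untransfected lysate clears the fusion positions. Only then will I compare clearing per fluorescence with wild type.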